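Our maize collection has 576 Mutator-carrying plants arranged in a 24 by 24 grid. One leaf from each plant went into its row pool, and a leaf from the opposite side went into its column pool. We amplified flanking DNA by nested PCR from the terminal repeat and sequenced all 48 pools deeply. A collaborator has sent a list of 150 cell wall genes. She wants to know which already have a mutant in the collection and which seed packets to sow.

Build the mutant list from sites found in both a row and a column, accepting either junction at any abundance above background. This follows from how the reads arise.

For junction j in pool p, reads are roughly proportional to D(p) × g × e(j)^n, where D is pool depth, g is template dosage, e is relative amplification efficiency and n is cycle number. Each junction has its own flank and repeat variant, and so probably its own e. Because 0.9^40 is about 0.015, a small handicap swamps the twofold dosage difference between heterozygote and homozygote. Requiring both ends could lose around a quarter of real insertions, and an abundance cutoff would lose more, leaving genes wrongly reported as having no mutant.

Now divide a junction's row count by its column count. The efficiency term cancels, so even a weak junction should replicate. A somatic sector should usually miss the opposite leaf.

1. Check the transposon bases beyond the primer, and require alignment to start near the junction.
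2. Shift reverse-read starts eight bases left for the nine-base duplication, then sum both ends.
3. Keep reads with up to four equally good alignments, choose the best-supported location, and flag ties.
4. Merge positions within about three bases only if they share pools.
5. Multiply each count by the mean pool total divided by its own pool's total.
6. Set a low floor from background in unrelated pools. Call sites exceeding it in exactly one row and one column, even if those counts differ tenfold.
7. Treat single-axis sites as probably somatic and ubiquitous sites as ancestral. Genotype further to assign sites in several rows and columns.
8. Confirm that row and column counts correlate and calls spread evenly. Scrutinize intersections of pools rich in single-axis sites.

Then match calls to the 150 genes and sow the packet at each intersection. Genotype the seedlings, including those from weak and one-ended calls, since inheritance is so far only inferred.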